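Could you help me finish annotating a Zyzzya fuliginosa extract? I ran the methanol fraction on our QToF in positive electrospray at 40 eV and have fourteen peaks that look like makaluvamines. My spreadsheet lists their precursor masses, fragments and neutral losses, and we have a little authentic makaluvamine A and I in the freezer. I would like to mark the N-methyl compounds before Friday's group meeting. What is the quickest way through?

Work from the precursor and fragment columns. Sorting by loss of •CH₃ or CH₄ is tempting, but makaluvamine I loses both without having a methyl group, apparently because its core rearranges. A narrower mass window cannot fix that, since the departing formulas are identical.

First run your two standards and measure your mass error. Then check each unknown for the HCN and CH₃NO losses that suggest an unbranched makaluvamine.

The deciding comparison is with the unmethylated parent. Both the precursor and the core-retaining fragments should be heavier by 14.0157 Da, which moves the protonated core from m/z 188.0818 to 202.0975. Allow 77.9105 Da per retained bromine, and consider whether the added carbon could be O-methyl, S-methyl or leftover side chain.

Write "putative N-methyl" where formula and fragments agree or an N-methyl reference spectrum matches. Write "putatively unmethylated" where that evidence points to no methyl, and leave the rest open.

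This approach rests on one instrument and mostly tentative identifications, so confirm that it calls A methylated and I unmethylated before Friday.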